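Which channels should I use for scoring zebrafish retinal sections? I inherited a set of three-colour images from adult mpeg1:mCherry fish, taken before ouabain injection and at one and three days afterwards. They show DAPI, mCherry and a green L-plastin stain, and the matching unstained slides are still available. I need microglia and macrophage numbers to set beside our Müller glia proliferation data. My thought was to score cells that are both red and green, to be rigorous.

In the first few days after a destructive retinal lesion, only some L-plastin-positive cells show mpeg1:mCherry, whereas in undamaged retina practically all of them do. The reporter-negative cells also look like macrophages. Your two-colour rule would therefore preserve the baseline while discarding part of the response.

Hide the red channel and mark each intact DAPI nucleus wrapped in green cytoplasm, ignoring the condensed nuclei of engulfed cells. Divide by the length in µm of the outer nuclear layer's base and multiply by 100. Then turn red back on and record 1 − (double-positive cells / L-plastin-positive cells) for each day. Published evidence on this gap is thin, so your own fraction is the one to trust.

Get your rigour from the unstained slides. At each time point, stain one for Mpx and one with H&E. You want very few neutrophils and, in lesioned tissue, a majority of irregular cells with vacuoles and swallowed debris. Given that, the green count is a reasonable estimate of microglia plus macrophages. Should neutrophils prove plentiful, subtract their density.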